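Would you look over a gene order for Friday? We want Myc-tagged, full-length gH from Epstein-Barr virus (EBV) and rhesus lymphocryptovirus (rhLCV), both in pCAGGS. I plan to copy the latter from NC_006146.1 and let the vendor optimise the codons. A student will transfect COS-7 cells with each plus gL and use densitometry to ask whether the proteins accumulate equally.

Please switch the rhLCV source to PX501811. It is an infectious clone of the same strain, and its gH differs from your chosen record near residue 614. NC_006146.1 substitutes five residues for four there and lacks one cysteine, all without a frameshift. Codon optimisation will preserve that substitution, and the vendor's quality control will approve it.

The reason to care is that the NC_006146.1 protein has been described as expressing very badly from mammalian constructs relative to the PX501811 protein. How widely that holds across cell lines is uncertain, but don't rely on COS-7 cells or added gL to get around it.

Copy the PX501811 gH translation into the order. When the optimised DNA design comes back for approval, translate it and compare it with that record, residue by residue around 614. Put the accession on the plasmid map. Tell your student that equal bands are not guaranteed, since the ratio to EBV still has to be measured. Once the translation matches, send the order.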